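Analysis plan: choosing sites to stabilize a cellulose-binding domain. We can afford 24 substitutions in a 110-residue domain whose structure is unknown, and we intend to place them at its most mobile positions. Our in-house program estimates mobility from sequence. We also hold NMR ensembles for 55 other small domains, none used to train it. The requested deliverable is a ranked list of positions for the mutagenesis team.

The list could merely rediscover loops, which alone would make the program correlate with ensemble variability. We will therefore first rank predicted secondary structure as coil > strand > helix in all 55 domains. Per domain, we will calculate d = ρ(program) − ρ(rule), using tie-averaged Spearman correlations against locally superposed RMSD. The program will choose sites only if median d is positive and a Wilcoxon signed-rank test is significant. Otherwise, we will spread substitutions across predicted loops. Either way, we will sample several regions, since even structure-based simulation reaches only about 0.7.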